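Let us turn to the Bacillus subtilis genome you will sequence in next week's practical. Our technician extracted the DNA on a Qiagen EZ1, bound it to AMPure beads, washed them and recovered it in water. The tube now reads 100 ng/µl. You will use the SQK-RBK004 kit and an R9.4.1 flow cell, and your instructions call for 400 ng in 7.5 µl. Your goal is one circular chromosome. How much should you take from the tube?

You should take 4 µl, which is simply 400 divided by 100, and add 3.5 µl of water. Had this DNA still been in the robot's elution buffer, we would stop at 2 µl and accept the lower mass, because larger volumes of that buffer are reported to inhibit rapid barcoding. But follow the sample's history. The bead step left the buffer behind, and the DNA now sits in water. The reason for holding back has gone, so use the full amount that the kit requests.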